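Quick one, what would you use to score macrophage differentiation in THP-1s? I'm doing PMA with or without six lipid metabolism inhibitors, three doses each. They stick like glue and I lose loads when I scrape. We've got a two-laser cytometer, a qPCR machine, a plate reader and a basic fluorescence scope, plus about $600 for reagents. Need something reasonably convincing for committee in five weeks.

I'd score them in the plate, using imaging plus qPCR, so nothing needs scraping. Try 25 ng/mL PMA for 48 hours and a 24-hour rest, with untreated, PMA plus vehicle, and inhibitor-only controls.

Run all doses in 96-well plates at about 30,000 cells per well. Wash gently, fix, stain with Hoechst and phalloidin, and measure attached cell number and spread area in Fiji. Run resazurin on parallel unwashed wells to flag toxicity, checking hits with trypan blue because metabolic inhibitors can distort that signal.

Then take each inhibitor's highest nontoxic dose into 12-well plates and lyse directly for ITGAM, CD14 and CD68 qPCR, with two stable reference genes. Pool in the floating cells, or you'll select for those that differentiated. Avoid relying on CD36, since lipid drugs can change it independently. Primers, stains and modest qPCR supplies should roughly fit $600 if you already have RNA extraction reagents.

If your committee wants protein and you can borrow CD11b antibody, confirm the best two inhibitors by flow. Accutase for 15 to 20 minutes usually recovers cells better than scraping. Allow one week for a pilot, three for independent repeats and one for analysis.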